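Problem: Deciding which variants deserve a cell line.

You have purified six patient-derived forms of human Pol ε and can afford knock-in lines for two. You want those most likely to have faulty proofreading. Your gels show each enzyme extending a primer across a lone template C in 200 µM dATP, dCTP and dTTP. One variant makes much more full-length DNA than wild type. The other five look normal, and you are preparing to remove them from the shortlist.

Read-through at C barely depends on proofreading under these conditions. Wild type inserts mainly A and continues about as often as exonuclease-dead enzyme. A strong mutator can still stand out, but your other five variants have not been cleared.

Retest all six before choosing:

1. Prepare templates with a unique A, G or T, and leave out the matching nucleotide for each. Changing the bases around C is unlikely to help enough.
2. Supply the remaining dNTPs at 200 µM and DNA in several-hundredfold excess over activity-matched enzymes.
3. Pilot each template with wild-type and exonuclease-dead controls, since the evidence is limited and laboratories disagree.
4. Collect samples every minute for four minutes at 37 °C. Compute 100 × full-length / (full-length + stalled), and average if the value stays flat while products accumulate and primer remains plentiful.

Favour variants that reach or exceed the exonuclease-dead control, but weigh the tumour evidence too. These rankings do not give cellular mutation rates. Even the hypermutator V411L bypasses no more than exonuclease-dead enzyme.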